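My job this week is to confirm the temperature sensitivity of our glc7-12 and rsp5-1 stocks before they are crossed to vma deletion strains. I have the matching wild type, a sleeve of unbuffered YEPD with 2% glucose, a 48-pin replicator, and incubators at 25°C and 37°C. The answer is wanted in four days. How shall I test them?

These are conditional alleles entering a project with its own favoured medium, and a growth defect doesn't always survive a change of plates. V-ATPase work generally uses YEPD buffered to pH 5, where both single mutants grow at 37°C and the severe defect shows in the vma doubles. Whatever the mechanism, on those plates I could mistake good stocks for revertants.

But my sleeve is unbuffered YEPD, on which both alleles show their usual sensitivity, so the standard test will do. I'll pin serial dilutions beside wild type, incubate one plate at each temperature, and read them on day three. Correct stocks should grow at 25°C and fail at 37°C.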